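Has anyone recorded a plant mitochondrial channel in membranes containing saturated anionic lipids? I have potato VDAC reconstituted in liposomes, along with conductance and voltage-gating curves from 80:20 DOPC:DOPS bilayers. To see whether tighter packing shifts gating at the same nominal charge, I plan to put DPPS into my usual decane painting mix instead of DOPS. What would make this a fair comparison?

The biggest issue is that DPPS barely dissolves in decane. You might paint a stable membrane that is short of DPPS, changing both charge and packing from what you intended. Staying with DOPS cannot answer your question, so supply the lipids in water.

For 1 mL at 30 mM, suspend 18.9 mg DOPC and 4.5 mg DPPS. As a starting point, add 1 µL of channel liposomes to 5 µL of suspension. Spot this on the aperture and desiccate the horizontal cup under vacuum for 60 minutes. Mount it straight away, add buffer inside, and press down on its top to unblock the hole. Fill the other chamber, brush plain decane across the opening to reseal it, and wash out loose material. Follow thinning by capacitance.

This approach comes from SNARE recordings, and your channel may not tolerate drying. First prepare DOPS membranes this way and see whether your familiar conductance and gating return. Those then become your controls. Some decane remains, and a tight seal does not prove DPPS incorporation, so interpret unchanged gating cautiously.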